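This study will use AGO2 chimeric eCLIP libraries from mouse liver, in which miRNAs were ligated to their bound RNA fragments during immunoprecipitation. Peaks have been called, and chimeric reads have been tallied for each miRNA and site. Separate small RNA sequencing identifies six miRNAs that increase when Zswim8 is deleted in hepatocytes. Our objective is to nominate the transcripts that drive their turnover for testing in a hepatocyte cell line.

Chimeric reads will serve only to establish binding, with no high count cutoff. As in CLASH, their number depends on expression, binding and ligation, so sorting by the tallies could hide triggers among ordinary targets.

Selection will instead be strict about structure and conservation. We will fold each miRNA against its peaks, padded upstream by about 10 nucleotides. Eligible sites must lie in a UTR or noncoding RNA, match the seed perfectly, have at most seven successive mismatches beyond it, and pair with six or more successive bases among the miRNA's last 13. Vertebrate phyloP must exceed zero separately for the seed match and the 3′-pairing segment.

Priority will go to the most negative RNAhybrid energy for the isolated 3′ region of the miRNA. Since success varies between laboratories, we will first verify that established triggers rank highly in these libraries.

About three expressed candidates per miRNA will enter CRISPR interference in cells with confirmed ZSWIM8-dependent turnover. Hits will require two guides that elevate the miRNA but not its passenger, and confirmation by site deletion.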